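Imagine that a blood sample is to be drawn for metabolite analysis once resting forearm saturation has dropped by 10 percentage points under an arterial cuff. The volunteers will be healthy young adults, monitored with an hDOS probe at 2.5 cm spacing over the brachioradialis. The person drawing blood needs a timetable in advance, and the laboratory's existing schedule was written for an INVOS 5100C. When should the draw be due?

For a steady fall at rate r, displayed saturation is S(t) = S(0) − rt, so the draw is due at t = 10/r. But each device estimates S from detected light in its own way, and r depends on the device as well as the arm. It is about 11 points per minute on this INVOS and initially about 4 on hDOS, giving roughly 55 seconds and 2.5 minutes. The old schedule would therefore sample at a drop of only about 4 points. Take r from a matching instrument, geometry and muscle, and pilot anything borrowed. Here, plan for 2.5 minutes.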